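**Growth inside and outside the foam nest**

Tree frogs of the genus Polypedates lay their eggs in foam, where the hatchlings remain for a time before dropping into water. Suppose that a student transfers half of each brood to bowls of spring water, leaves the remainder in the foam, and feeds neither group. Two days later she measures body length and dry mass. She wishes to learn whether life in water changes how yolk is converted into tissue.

She must first establish what the larvae have consumed. Apparently clean water can supply enough debris to fill guts and yield feces within two days, while nest siblings remain yolk-laden. Both groups should therefore be examined ventrally under magnification, dissected if opaque, and scored separately for yolk, foreign matter and feces. Only samples preceding ingestion support conclusions about yolk conversion. A later size advantage may reflect yolk use, feeding or both. Evidence for such feeding is limited and its effect on growth is unmeasured, so each experiment needs its own inspection.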